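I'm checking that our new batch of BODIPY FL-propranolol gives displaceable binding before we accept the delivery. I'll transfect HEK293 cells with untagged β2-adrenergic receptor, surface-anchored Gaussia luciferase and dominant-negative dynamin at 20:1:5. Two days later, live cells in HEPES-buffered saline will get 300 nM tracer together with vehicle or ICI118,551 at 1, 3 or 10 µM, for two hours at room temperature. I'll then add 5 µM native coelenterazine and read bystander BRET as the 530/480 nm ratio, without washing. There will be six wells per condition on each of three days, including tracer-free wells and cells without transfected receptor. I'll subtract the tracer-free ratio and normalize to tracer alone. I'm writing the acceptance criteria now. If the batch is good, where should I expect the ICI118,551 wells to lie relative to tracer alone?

At these concentrations, ICI118,551 should clear most of the tracer from the receptor. Its affinity is around a nanomolar, so even if the tracer bound as tightly as 3 nM, only about a tenth of specific binding would remain at 1 µM and a hundredth at 10 µM. Adding both together for two hours limits kinetic problems, while dominant-negative dynamin and room temperature help keep receptors at the surface. The ratio also largely cancels differences in cell number and the decay of the Gaussia flash.

But how much of the signal comes from receptor binding? Your luciferase is anchored to the membrane, so it transfers energy to any fluorophore within several nanometres, whatever holds it there. Tracer in solution at 300 nM is too dilute to contribute much. Propranolol and BODIPY are both lipophilic, however, and their conjugate should concentrate in the very membrane that carries the donor. Without a wash, that pool stays in place, and ICI118,551 cannot compete it away because partitioning into lipid involves no specific site.

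Subtracting the tracer-free ratio removes the donor's own emission at 530 nm but leaves this membrane signal intact. If, for illustration, receptor-bound and membrane tracer contributed equally, perfect displacement would bring your normalized value down only to 0.5. A criterion demanding a fall to near zero would then reject a good batch.

Your cells without transfected receptor estimate that floor when given tracer. The match may be imperfect, since HEK293 cells have a few endogenous β2 receptors and donor expression may differ between transfections.

I would therefore expect all three ICI118,551 concentrations to lie close together, below tracer alone but well above zero. I am fairly confident of that shape, but cannot predict the plateau's height, and half or more of the signal could remain. Accept the batch if the drop is reproducible across the three days and levels off near the signal from cells without transfected receptor.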